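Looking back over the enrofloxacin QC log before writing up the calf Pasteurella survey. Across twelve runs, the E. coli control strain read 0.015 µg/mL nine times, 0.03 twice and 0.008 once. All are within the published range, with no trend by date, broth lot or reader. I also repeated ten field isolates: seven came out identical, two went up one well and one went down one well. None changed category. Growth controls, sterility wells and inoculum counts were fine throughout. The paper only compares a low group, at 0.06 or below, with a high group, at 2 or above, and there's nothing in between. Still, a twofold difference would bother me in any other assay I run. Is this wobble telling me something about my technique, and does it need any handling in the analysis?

No, your technique looks sound, and the wobble needs no correction. Broth microdilution is conventionally considered reproducible to within one doubling dilution either way. All twelve control results are within one well of the mode, and all ten repeats are within one well of the original, with shifts in both directions.

Twofold feels large, but it is the smallest difference this assay can report. If the concentration that just inhibits a strain lies near one of your dilutions, a tiny difference in inoculum or growth decides whether that well looks clear, and the recorded MIC doubles or halves.

Your groups, at 0.06 or below and 2 or above, are at least five dilutions apart, so a one-well shift cannot move an isolate between them. Keep the original MICs for the ten repeated isolates, so that every isolate is treated alike, and run the comparison as planned.

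For the methods, you could write: "Enrofloxacin MICs for the E. coli control strain were within the published range in all twelve runs. On retesting, all ten field isolates agreed within one doubling dilution, with no category changes." Add the strain number and the edition of the standard you followed, and go ahead with the write-up.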